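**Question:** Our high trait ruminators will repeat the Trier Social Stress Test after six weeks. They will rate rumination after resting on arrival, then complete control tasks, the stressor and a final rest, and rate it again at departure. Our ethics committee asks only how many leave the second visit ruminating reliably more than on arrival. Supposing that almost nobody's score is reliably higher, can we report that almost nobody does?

**Best answer:** This is a repeated challenge, and a familiar challenge often does less than a new one. Reliable rumination increases over an early baseline can indeed almost disappear on a second Trier test. Scores can also dip during the preliminary tasks, concealing a rise during the stressor. Both would mislead someone who credited a treatment or declared the stressor ineffective.

Your committee, though, is asking only about departure versus arrival at that particular visit. Someone who leaves at their arrival level does so whether they adapted, or dipped and then climbed back. Neither explanation changes the count, and you are measuring exactly the two moments that define it.

So yes, you can. Calculate reliable change from arrival to departure as usual, and report the second visit's proportion with its confidence interval.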